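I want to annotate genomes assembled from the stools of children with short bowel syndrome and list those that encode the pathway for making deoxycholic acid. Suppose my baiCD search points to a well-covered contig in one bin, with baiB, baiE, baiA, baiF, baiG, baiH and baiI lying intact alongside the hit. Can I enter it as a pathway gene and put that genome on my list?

The time to distrust baiCD is when it comes from a search of loose reads. In these children, baiA, baiB, baiCD, baiF and baiH are detected that way even when secondary bile acids are almost absent. For such data I would compare each gene with bile acid measurements and try baiE as the deciding marker, with baiG and baiI as optional support. I would also use diverse references rather than looser thresholds.

Here, though, I can see the neighbors. My hit shares a cluster with baiE and the other required genes, which is just what qualifies an assembled baiCD as a pathway gene.

The misleading read hits might come from related enzymes in non-carriers, or from scarce carriers whose other genes are missed. Neither possibility changes this annotation. The other genes are on the contig, and I am asking only what the genome encodes, so I need no metabolite measurements to answer.

I will annotate the hit as baiCD in the usual way and list the genome as a carrier.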